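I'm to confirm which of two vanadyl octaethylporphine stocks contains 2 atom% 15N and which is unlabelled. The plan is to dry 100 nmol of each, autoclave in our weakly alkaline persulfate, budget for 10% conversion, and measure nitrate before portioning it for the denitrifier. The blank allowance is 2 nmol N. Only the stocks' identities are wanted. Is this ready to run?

Contamination comes to mind first, but 2 nmol can't disguise the expected 40 nmol of sample nitrogen.

I notice that we're accepting a poor yield that may belong to the recipe. Persulfate eats up base, and that is probably the limitation, since in 0.5 M NaOH it converts this pigment almost completely without ultraviolet. Our digestion may well be partial, and could shift δ15N.

For that to matter, though, the answer would have to depend on recovery or on small isotope differences. I'm distinguishing 2 atom% from about 0.37, a gap of thousands of per mil. Fractionation during digestion can't close it. I'll run the plan as written and mark the heavier stock as labelled.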